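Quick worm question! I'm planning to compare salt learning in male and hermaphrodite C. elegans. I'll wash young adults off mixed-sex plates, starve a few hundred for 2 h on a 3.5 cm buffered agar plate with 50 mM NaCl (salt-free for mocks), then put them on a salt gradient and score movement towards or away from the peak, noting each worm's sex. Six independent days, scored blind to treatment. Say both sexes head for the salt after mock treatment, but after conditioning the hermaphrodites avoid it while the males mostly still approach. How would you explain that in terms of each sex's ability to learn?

Think about what a male experiences during those two hours. He has no food and he tastes salt, but he is also on a small plate with perhaps a hundred or more hermaphrodites, sensing their pheromones, bumping into them and attempting to mate. For him, salt accompanies both starvation and mates. Male C. elegans learn that second association too, and this sexual conditioning can override starvation-induced avoidance so that they approach salt. Hermaphrodites on the same plate get no equivalent override.

For this to explain your result, most males would need substantial exposure to mates during conditioning. A few hundred adults on a 3.5 cm plate for two hours is essentially how you would induce sexual conditioning deliberately, so I would expect it to dominate. Your mocks won't reveal it, because males starved without salt approach salt anyway. A male that learned nothing and one that learned that salt predicts mates end up at the same place.

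Males could also be distracted by hermaphrodites on the test gradient. That would more likely blur their distribution than drive them to the peak, especially when the hermaphrodites are moving away, so it is a weaker explanation.

I therefore wouldn't conclude that males learn less well. Most likely both sexes learned, with hermaphrodites associating salt with starvation and males associating it with mates. Separate the sexes at L4, then condition males alone, males with hermaphrodites, and hermaphrodites alone, each with salt-free mocks and comparable densities, and test the sexes separately. I expect males conditioned alone to avoid salt and those conditioned with mates to approach it. Only if the males conditioned alone still show a weaker shift from their mocks would you have evidence of a sex difference in aversive learning.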